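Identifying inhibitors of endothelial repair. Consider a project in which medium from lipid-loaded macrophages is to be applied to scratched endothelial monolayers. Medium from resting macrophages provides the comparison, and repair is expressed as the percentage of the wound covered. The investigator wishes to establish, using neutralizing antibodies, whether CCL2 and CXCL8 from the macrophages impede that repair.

Run the intended antibody dose beside half that dose, in both media. A single strong block can conceal a rescue. This is documented for Swan-71 trophoblasts in medium from Brucella-infected decidualized stromal cells, where doubling an effective antibody pair abolishes recovery and slows the control. Whether endothelium responds likewise must be tested.

Apply the antibodies separately and in combination, with antibody-free wells and isotypes matched for total antibody. Photograph before the control wounds close. Measure recovery against resting-macrophage medium containing no antibody, because agreement between two slowed cultures is not repair.

The comparison can expose a hidden rescue but cannot explain it. Removal of chemokine needed for movement is the leading interpretation, yet an inert isotype does not exclude a contaminant in the specific antibody.

Replace the reagent if the isotype slows the cells. Retain the intended dose if it rescues fully without accelerating the control. Extend the range if neither dose rescues and the control is unaffected. When the intended dose rescues less than its half, or merely slows the control, reduce it before excluding either chemokine.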